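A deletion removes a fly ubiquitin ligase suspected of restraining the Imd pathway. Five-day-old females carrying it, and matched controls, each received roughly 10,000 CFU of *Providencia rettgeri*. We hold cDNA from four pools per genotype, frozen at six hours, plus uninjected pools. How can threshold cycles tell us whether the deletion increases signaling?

Define ΔCt as target Ct minus reference Ct. Subtracting the infected control's ΔCt gives ΔΔCt, so relative abundance is 2^(−ΔΔCt). That ratio reveals extra signaling only if the transcript responds further. Diptericins here may not, possibly through saturation, leaving a ratio near one. Shared Toll input can likewise mask derepression confined to Relish-only transcription. We therefore need an Imd-only transcript with room to rise, so measure *Attacin D*. Its pathway dependence must be retested for other stimuli. Since laboratories report mixed results, verify that it rises further in infected *pirk* mutants.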